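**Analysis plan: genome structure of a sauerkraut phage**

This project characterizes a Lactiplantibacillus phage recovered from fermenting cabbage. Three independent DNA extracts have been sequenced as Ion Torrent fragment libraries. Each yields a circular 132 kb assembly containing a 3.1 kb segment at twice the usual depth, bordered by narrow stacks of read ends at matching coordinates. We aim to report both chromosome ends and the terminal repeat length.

We will treat both coordinates as approximate and 3.1 kb as a likely minimum. Missing terminal DNA shifts stacks and coverage together, potentially in every replicate, so either end could lie roughly 75 bp further out. This thinly supported figure will serve as neither correction nor bound.

We will Sanger-sequence virion DNA with outward-facing primers inside the repeat, 150–250 bp from each candidate. Each terminus will be the base preceding the untemplated A where the signal halves. We will recalculate the length only after confirming both ends, even if the first matches.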